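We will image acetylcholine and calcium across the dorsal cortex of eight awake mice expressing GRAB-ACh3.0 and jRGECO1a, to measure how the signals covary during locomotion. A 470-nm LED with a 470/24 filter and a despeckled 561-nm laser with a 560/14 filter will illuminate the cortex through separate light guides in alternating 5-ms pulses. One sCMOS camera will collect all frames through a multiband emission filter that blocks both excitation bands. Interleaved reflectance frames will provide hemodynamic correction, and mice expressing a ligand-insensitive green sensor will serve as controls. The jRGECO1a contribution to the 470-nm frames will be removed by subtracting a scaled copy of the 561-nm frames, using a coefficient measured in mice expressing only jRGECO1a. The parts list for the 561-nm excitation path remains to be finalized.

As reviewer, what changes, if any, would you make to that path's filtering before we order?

A 561-nm laser already has a much narrower spectrum than the proposed filter. The 560/14 passes roughly 553 to 567 nm, so the line sits comfortably inside it, and the filter only has to remove weak stray emission. Despeckling scrambles the beam spatially without appreciably broadening its spectrum, so a narrower filter should gain almost nothing.

The largest unwanted signal is the laser line scattered back from the head, which could be hundreds or thousands of times brighter than the fluorescence. No excitation filter can remove that. It is the emission filter's job, and yours blocks this band. Typical blocking of five or six orders of magnitude should leave around a percent of the signal or less.

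The light guide could add fluorescence or Raman light beyond the reach of an upstream filter. A few metres of silica, however, should convert only around a hundred thousandth of the light or less into guided Raman emission. That can matter when excitation and collection share a fibre, but here it must scatter off the head and compete with a bright indicator. I would expect only a small, steady background.

Beam angle could have a larger effect, because interference filters shift towards the blue when light arrives obliquely. At ten degrees the shift is about 2 nm, within your 6-nm margin. At twenty degrees it is about 8 nm, enough to reject much of the laser light. This affects where the filter is mounted, but does not call for a different part.

Crosstalk gives no reason to change it either. GRAB-ACh3.0 absorbs almost nothing at 561 nm, and fluorescence decays in nanoseconds, so none carries over between 5-ms pulses. The appreciable crosstalk comes from blue light exciting jRGECO1a, which your subtraction addresses. Locomotion can also produce hemodynamic changes as large as the acetylcholine signal, but those arise in the tissue, and you have reflectance frames and the insensitive sensor to assess them.

I would make no changes to the filtering, and I am fairly confident of that. Order the 560/14 and mount it in a collimated part of the beam, as usual.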